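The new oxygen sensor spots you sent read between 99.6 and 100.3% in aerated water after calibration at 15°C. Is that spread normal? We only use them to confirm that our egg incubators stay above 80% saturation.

Yes, that's normal for optical sensor spots, and far too small to matter against an 80% threshold, so go ahead and use them. Just make sure the meter's temperature compensation matches the incubator water, and measure near the eggs or outflow, especially towards hatching when oxygen demand peaks.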